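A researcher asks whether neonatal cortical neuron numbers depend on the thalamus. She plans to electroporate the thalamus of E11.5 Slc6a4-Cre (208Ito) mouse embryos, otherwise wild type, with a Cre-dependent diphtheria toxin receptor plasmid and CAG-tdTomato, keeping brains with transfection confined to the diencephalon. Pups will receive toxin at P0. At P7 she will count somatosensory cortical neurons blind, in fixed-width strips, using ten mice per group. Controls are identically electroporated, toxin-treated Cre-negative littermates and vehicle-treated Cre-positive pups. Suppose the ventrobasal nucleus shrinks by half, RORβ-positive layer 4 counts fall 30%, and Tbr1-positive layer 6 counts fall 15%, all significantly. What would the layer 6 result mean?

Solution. The first thing to establish is which cells the toxin could kill directly. Slc6a4-Cre is a transgene reporting serotonin transporter regulation, and its activity cannot be assumed exclusive to sensory thalamus, since raphe and some deep cortical neurons may also recombine. With an inherited receptor allele, that could explain a layer 6 deficit. Here, however, the receptor arrives on a plasmid, and Cre-independent tdTomato shows that delivery was confined to the diencephalon. Cortical cells with Cre but no plasmid remain resistant.

Next, consider whether layer 6 could be poisoned through its axons, which project into the thalamus. Those axons carry only the mouse form of the receptor, which binds toxin very poorly, and catalytic fragments released by dying cells have no efficient way in. Toxin-treated Cre-negative littermates cover nonspecific toxicity and surgery, while vehicle-treated pups cover Cre and receptor expression.

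The third question is whether the strips could manufacture a decline. Losing thalamic input tends to shrink sensory territory, but tangential contraction would pack more neurons into a fixed width, concealing a loss. Radial thinning alone would not lower a count taken through the whole layer. Geometry is therefore an unlikely explanation.

That leaves what Tbr1 represents. It is a transcription factor, so a neuron can leave the count by dying or by reducing its expression. Layer 6 neurons are born and largely positioned well before P0, which excludes reduced production. They both receive thalamic input and depend on the thalamus as an axonal target, making an effect on their survival or identity plausible. These counts cannot say whether that effect passes through layer 4.

The result should be read, with good confidence, as a real secondary consequence of thalamic ablation. Maintaining the normal number of Tbr1-positive layer 6 neurons in somatosensory cortex during the first postnatal week depends on an intact thalamus, so the dependence extends beyond layer 4. She should report it as 15% fewer Tbr1-positive neurons, without equating that with cell death.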